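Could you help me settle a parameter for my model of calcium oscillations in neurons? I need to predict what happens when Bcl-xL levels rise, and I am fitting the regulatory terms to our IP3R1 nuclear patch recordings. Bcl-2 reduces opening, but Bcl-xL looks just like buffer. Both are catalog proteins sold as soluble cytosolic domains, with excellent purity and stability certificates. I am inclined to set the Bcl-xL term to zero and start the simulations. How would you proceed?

Leave that term undecided, because your zero may belong to the reagent. Those products lack their membrane anchors. Purified Bcl-2 tolerates this, but Bcl-xL can lose its inhibition while remaining beautifully folded.

First obtain full-length Bcl-xL and request its intact mass, as tails sometimes get cut during expression. Then establish that it curbs Bax-mediated liposome permeabilization at nanomolar doses. Repeat your patches at 0.1, 0.3 and 1 µM beside the catalog material, and fit the full-length data. Support for this anchor effect is modest and comes from purified protein, so treat the neuronal predictions as provisional.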